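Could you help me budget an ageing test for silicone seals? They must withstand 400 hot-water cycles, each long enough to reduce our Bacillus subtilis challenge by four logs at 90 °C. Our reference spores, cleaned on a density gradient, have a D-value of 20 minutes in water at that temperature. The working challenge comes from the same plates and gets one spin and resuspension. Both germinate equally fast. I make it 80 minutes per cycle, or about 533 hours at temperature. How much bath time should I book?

Wait before booking, because 80 minutes is likely to be too short. Spores that have had little cleaning withstand hot water better than their purified counterparts, and growth on plates widens the difference. Equal germination cannot rule this out, nor could equal core water or calcium dipicolinate. You risk qualifying the seals for less exposure than they will receive.

**Describe the working challenge.** Write down how it was grown and washed, including any sonication or heat step. Look under the microscope for debris, aggregates, vegetative cells and germinated spores. Spin down a sample at OD600 50 and estimate protein in the liquid at 280 nm. Expect around 0.3–0.8 mg/mL when crude, 0.1–0.2 after repeated washes and under 0.01 after a gradient. These figures cannot be converted into minutes.

**Measure its own kill time.** This matters most. Heat the once-spun spores at 90 °C in your process water and count survivors at intervals extending well beyond 80 minutes. Plot log10(survivors/starting count) and find where it reaches −4. Four times D, where D = −1/slope, is valid only if the plot is linear all the way.

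**Cover the preparations you might use.** If cleaning could vary, divide two or more independent harvests into crude and clean halves with equal counts, refrigeration and preheating. Evidence for the effect is limited to a few strains, mostly in dense suspensions, and supplies no multiplier you could borrow.

**Fix and confirm the cycle.** Start from the longest relevant kill time, then allow for warm-up and variation between batches. Challenge the coldest spot with that preparation, loading enough spores to measure a four-log drop. Repeat the measurement if the washing procedure changes.

**Calculate the booking.** Multiply the confirmed cycle, including cooling and handling, by 400. Every extra ten minutes per cycle adds about 67 hours.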